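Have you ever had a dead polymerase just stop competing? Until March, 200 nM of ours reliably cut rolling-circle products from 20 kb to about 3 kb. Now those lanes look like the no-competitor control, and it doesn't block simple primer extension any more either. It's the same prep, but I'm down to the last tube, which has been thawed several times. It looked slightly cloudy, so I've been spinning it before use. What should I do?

Most likely your dead polymerase has aggregated through repeated thawing, and you're spinning it out, so you're adding far less than 200 nM. The cloudiness and the loss of competition in both assays fit that well. I'd start a new prep now, and check the old tube only to see whether it can tide you over.

1. Find out how much is still soluble. Run equal volumes of the mixed stock, the supernatant and the pellet resuspended to the starting volume on an SDS gel, beside known amounts of wild type. A weak supernatant band confirms precipitation, while smaller bands point to proteolysis. Absorbance on the cloudy sample will read high because of scattering.

2. If a useful amount of full-length protein remains, titrate it into primer extension at about 50, 200 and 800 nM, using the corrected concentration. Let it bind the DNA for five minutes before adding active polymerase, keep the DNA well below the competitor concentration, and include a matched storage-buffer control. If blocking returns, you can use it for pilot experiments. If it doesn't, the soluble protein is damaged too and the tube is finished. I wouldn't try to rescue the pellet.

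3. Finish the new prep with a sizing column to remove aggregates. Snap-freeze single-use aliquots of 5 to 10 µL in your usual buffer with 10 to 20% glycerol and fresh reducing agent, and keep them at minus 80 °C. Use clean or dedicated resin, since traces of wild type can give a dead mutant apparent activity.

4. Confirm that the new protein makes no product alone, then titrate it around 200 nM in the rolling-circle assay. Its active fraction may differ, so use the drop from 20 kb to 3 kb as your benchmark.

If fresh protein also fails, check whether the active polymerase stock, DNA concentration or buffer changed in March. Either way, repeat any important experiments that relied on this last tube.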